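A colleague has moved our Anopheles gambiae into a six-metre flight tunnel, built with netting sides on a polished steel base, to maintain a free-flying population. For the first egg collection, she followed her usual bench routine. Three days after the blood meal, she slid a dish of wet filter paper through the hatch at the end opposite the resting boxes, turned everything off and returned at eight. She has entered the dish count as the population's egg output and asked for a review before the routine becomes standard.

Shine a faint lamp on the dish for the whole night, and move the dish next to the resting boxes. That change should be made before this routine is adopted.

The tunnel is effectively a large cage with a reflective floor. With all light gone, females often deposit eggs on such surfaces, perhaps taking them for water. Her entry should be relabelled as eggs recovered from the dish, because it may understate output and wrongly suggest that the insects mate poorly in the tunnel.

Next time, she should position the dish before dusk, confine a cool beam to the paper, and power the lamp from an untimed socket. The overhead lights can go off as usual. When she lifts the dish in the morning, she should switch off the lamp and examine the steel.

This advice rests on limited husbandry experience, so she should check it in the tunnel. She can alternate lit and unlit collections, scale up counts from precleaned floor squares, and compare the share of all eggs reaching the dish.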